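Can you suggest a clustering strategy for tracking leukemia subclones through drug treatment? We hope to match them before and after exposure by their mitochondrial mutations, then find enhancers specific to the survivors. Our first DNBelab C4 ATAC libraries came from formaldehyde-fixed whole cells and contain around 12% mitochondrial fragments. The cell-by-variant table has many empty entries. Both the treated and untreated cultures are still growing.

Rebuild the libraries before clustering, because no algorithm can reliably match subclones through alleles you never sampled. Formaldehyde is the likely culprit on C4, where its crosslinks may inhibit droplet PCR. Replace it with 1 mL of prechilled absolute methanol, keep the cells on ice for 10 minutes, rinse in cold PBS, and permeabilize them whole. Try this ahead of titrating formaldehyde or resequencing. Mitochondrial fragments may well exceed half, with better transcription start site enrichment too. Evidence remains slim, so verify the improvement on a split culture, then cluster the new genotypes.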